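An ability can go unseen when the test strips away the cue or demand that calls it out. I have two examples from my reading.

Young mouse pups placed on wholly fresh bedding often stay still instead of going to their anaesthetised mother, probably because nothing underfoot smells familiar. With a little soiled home bedding mixed in, their approach can be measured.

In zebrafish larvae on a cholesterol-rich diet, fatty livers darken reliably only after some forty-eight hours without food. Fasting possibly sends fat there from other tissues. Anyone who keeps feeding until imaging will undercount the affected animals.

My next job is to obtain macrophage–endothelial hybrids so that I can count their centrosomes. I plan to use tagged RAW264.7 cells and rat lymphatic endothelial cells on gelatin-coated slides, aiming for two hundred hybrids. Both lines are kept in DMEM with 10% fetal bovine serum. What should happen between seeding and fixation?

By habit I would keep them in stock medium, my equivalent of fresh bedding and regular meals. That gives under 2% double positives, and I could scan for days without filling my sample. The fish are the closer match, since I need to withhold something, whereas the pups need something restored.

Specifically, these cells need serum taken away to fuse in useful numbers, possibly because that imitates stressed tissue. I'll seed one macrophage per 2.5 endothelial cells in 5% serum overnight, rinse three times with calcium- and magnesium-free DPBS, and add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. I'll score only cells with mixed cytoplasm and multiple intact nuclei. Fixation goes on the fifth serum-free day, when I expect around 30% double positives.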